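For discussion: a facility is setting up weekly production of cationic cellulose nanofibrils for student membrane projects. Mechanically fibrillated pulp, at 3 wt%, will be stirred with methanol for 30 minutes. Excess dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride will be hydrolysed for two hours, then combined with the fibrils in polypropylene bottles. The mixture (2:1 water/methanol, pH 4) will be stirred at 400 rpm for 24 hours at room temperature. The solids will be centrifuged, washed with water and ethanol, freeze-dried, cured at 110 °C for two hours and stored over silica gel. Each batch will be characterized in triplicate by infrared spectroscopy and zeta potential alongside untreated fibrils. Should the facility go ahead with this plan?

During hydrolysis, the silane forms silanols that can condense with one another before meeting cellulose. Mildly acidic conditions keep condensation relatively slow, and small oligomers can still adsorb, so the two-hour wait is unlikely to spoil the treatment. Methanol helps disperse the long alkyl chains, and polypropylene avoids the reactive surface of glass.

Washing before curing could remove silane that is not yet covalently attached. How much will actually be fixed by the time of the first wash? The slow condensation that keeps the hydrolysed solution usable also delays anchoring. Bonds to cellulose form poorly in a mostly aqueous mixture at room temperature, and at pH 4 the silanols are slow to build an insoluble network. Acidic silane treatments normally succeed because the reagent is dried and heated on the surface. Here it is washed first.

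Mechanically fibrillated pulp has few anionic sites to hold the ammonium groups, and ethanol is a good solvent for a long-chain quaternary salt. There is therefore a serious risk that almost no silane reaches the oven. A larger excess would leave in the same washes, and a hotter cure cannot fix what has gone. The planned measurements would report that failure without preventing it.

The silane needs to condense while it is still with the fibrils, which a mildly basic mixture should encourage. The likely cost is some self-condensed particles, acceptable if the alternative is nearly unmodified cellulose.

The facility should not proceed as written. I would run both the two-hour hydrolysis and the 24-hour reaction near pH 8, rechecking the pH after mixing. Weekly production should start once one ethanol-washed pilot batch shows alkyl infrared bands and a positive zeta potential against untreated fibrils.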